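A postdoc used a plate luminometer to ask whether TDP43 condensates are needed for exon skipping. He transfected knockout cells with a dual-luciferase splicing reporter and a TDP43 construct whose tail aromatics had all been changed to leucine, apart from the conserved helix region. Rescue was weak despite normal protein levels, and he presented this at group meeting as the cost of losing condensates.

Remake the construct with only the disordered tail's phenylalanines changed to serine, and mutate the two flanking tryptophans separately. Those tryptophans support skipping although droplets form without them, so his blanket substitution can weaken rescue whatever happens to condensates. Sparing the helix does not prevent this. The phenylalanine change alone blocks condensation and largely preserves splicing. Confirm that it is diffuse, then compare luciferase ratios with wild type at equal expression. Rescue would argue against a need for visible condensates in this assay, regardless of the broader mutant's failure.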